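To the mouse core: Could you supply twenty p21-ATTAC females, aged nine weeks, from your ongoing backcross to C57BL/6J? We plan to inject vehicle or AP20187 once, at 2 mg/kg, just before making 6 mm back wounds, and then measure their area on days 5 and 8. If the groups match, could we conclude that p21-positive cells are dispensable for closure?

Reply: Your conclusion would depend on the injection having removed the cells. When removal is partial, the remainder may do enough work to make the whole population look unnecessary. Antibodies can clear nearly all of a mouse's neutrophils and barely slow the breakdown of an oxidation-sensitive implant, although disabling oxidant production in these and related cells essentially stops it. Possibly the few remaining neutrophils suffice.

Our backcross yields only heterozygous carriers. Your regimen can leave their healing unchanged while delaying it in homozygotes, probably because one copy provides too little caspase to kill effectively. Matching groups would therefore be inconclusive. Your measurements also come late, because wound edges translate stored p21 mRNA from about 90 minutes onward, and the delay is best sought in the first three days.

Experience elsewhere is mixed, so please test this in our colony. We suggest intercrossing carriers, allowing about 160 pups for twenty homozygous females. We'll identify them by genomic qPCR, which should show twice the heterozygous signal. Use them for both drug and vehicle, keep your injection time, and add drug-treated wild types. Reserve some wounds for p21 protein staining at 24 hours, counting dermis and epidermis separately, and make days 1–3 your primary comparison.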